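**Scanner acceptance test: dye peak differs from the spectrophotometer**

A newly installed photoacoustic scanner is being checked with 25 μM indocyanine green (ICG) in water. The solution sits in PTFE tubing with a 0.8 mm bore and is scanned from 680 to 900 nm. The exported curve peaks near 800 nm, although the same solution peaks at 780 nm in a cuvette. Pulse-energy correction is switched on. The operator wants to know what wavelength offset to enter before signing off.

Do not enter an offset yet. Aqueous ICG adsorbs to PTFE and apparently aggregates there. Wall area per volume is 4/diameter, so this tube has about twelve times as much as a 1 cm cuvette. A working scanner can therefore show a peak roughly 20 nm redder, with the two bands closer in height. Correcting pulse energy cannot undo a change in the dye.

1. Prepare copper sulfate and nickel sulfate with peak absorbances matching the ICG. As a guide, 100 mM copper sulfate gives an optical density of about 1 per centimeter at 810 nm. Record all three cuvette spectra.
2. Scan these solutions and a water blank together, in identical tubes under comparable illumination.
3. Look at the cross-sections before drawing regions. An ICG ring beside filled sulfate discs indicates adsorption. Rings in every absorber point to detector bandwidth or reconstruction.
4. Outline each entire tube, wall included, and subtract the background to get its mean signal S(λ). A central region misses bound dye yet can still collect blurred wall signal.
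5. Calculate P(λ) = S(λ) × A_copper(λ) / S_copper(λ), where A is cuvette absorbance.
6. Compare calibrated nickel with its cuvette spectrum, since copper agrees by construction. If nickel agrees and ICG does not, leave the wavelength axis alone and investigate the dye and tube.

If the ring and shift are both present, reject the curve as a reference for free or circulating ICG. Flush with water and rescan to look for retained dye. Another tube material or a serum-like medium may help, but test it by requiring a filled cross-section and agreement with that solution's own cuvette spectrum. Albumin also moves the peak to about 800 nm, so position alone is insufficient.

The shift's size rests on limited evidence, and aggregation is inferred. Never subtract 20 nm as a standard correction.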